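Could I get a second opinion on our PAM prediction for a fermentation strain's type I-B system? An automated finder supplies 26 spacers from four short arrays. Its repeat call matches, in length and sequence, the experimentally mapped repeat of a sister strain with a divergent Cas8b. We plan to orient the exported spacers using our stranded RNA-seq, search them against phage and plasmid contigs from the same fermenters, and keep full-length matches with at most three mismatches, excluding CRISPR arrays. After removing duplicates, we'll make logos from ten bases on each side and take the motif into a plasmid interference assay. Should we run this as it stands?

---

The first thing I would question is the boundary between repeat and spacer. With short arrays, a finder can assign a base or two to the wrong side, which would shift the apparent PAM or hide part of it inside the match. Here, though, the repeat agrees in both length and sequence with an experimentally mapped one, so that risk is small. The sister strain's divergent Cas8b could mean a different PAM, but it does not undermine the repeat boundary, and the plan does not borrow that strain's motif.

Orientation comes next, since reversing spacers would put the motif on the wrong flank as its reverse complement. Arrays can show some antisense transcription, but stranded RNA-seq should normally identify the dominant crRNA strand. Examining both flanks also gives an internal check, because I expect a type I PAM on the 5′ side of the protospacer on the strand matching the spacer. Ten bases is ample for that.

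Could the matches themselves mislead? Type I-B spacers are usually in the mid thirties in length, so full-length hits with at most three mismatches are very unlikely by chance. Excluding arrays keeps repeat sequence out of the logo, and removing duplicates limits the influence of abundant phages. Some targets may carry escape mutations in the PAM, but those should mostly blur the consensus rather than create a false one.

That leaves sample size. Only some of the 26 spacers will find targets, so the logo may be coarse and miss tolerated variants. Contigs from the same fermenters give the best chance of hits, however, and a short motif can emerge from a modest number. A weak result would be obvious, and the interference assay tests the prediction directly.

I am fairly confident that nothing here calls for a change. Yes, I would run it as it stands.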